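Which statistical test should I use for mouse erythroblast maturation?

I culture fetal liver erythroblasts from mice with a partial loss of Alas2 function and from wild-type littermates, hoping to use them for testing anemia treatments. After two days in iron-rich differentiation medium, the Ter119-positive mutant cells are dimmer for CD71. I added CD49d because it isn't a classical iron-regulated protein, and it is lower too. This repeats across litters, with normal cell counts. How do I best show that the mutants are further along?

No test on those intensities can establish that. The decline of these markers is calibrated on normal differentiation. When heme is scarce and iron accumulates, both can be low in cells that are actually less mature. CD49d can be shifted by the same perturbation as CD71, more litters will repeat any bias, and normal counts offer no protection.

Start with morphology, which matters most. Stain cytospins with May-Grünwald-Giemsa, hide the genotypes, and compare the proportions of proerythroblasts and basophilic, polychromatic and orthochromatic erythroblasts. Rely on shrinking cell size and condensing nuclei, since poor hemoglobinization distorts color. Heme and globin levels cannot substitute, because the mutation can lower them at any stage.

Next, assess iron using Prussian blue and a labile iron probe, in medium with and without added iron, such as 100 µM sodium ferrous citrate. A ring sideroblast has at least five granules covering at least one-third of the nuclear circumference. Mouse cells often form rings poorly, so read the probe too. Unchanged transferrin receptor mRNA does not exclude loading.

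Then bypass the enzyme with 1 mM 5-aminolevulinic acid during differentiation, checking that your cells tolerate it, and score new slides. If heme and mature forms increase while any rings decline, that supports a maturation defect due to heme deficiency.

For downstream assays, avoid sorting on either marker. Collect wild type earlier, when its morphology is no more mature than the mutant's. A deficit that remains against that sample is unlikely to be simple delay. Every assay needs its own such comparison.

For now, report lower CD71 and CD49d and say that they may not reflect stage under disturbed heme and iron metabolism. Claim impaired maturation only if your slides show it, and disclose any conflict. The evidence comes from limited human cell line work, iron's causal role is unproven, and no correction factor exists. Morphology is imperfect too, and claims about speed need a time course.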